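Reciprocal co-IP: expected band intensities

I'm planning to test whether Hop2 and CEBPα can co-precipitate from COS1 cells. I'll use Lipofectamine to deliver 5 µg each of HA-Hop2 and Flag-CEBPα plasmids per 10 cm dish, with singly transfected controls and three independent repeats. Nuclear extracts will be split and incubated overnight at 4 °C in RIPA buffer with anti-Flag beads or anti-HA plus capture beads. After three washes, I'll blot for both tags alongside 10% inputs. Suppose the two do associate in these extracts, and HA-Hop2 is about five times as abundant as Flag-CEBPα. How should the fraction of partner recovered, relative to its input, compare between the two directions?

Both pulldowns sample the same pool of complexes, but each partner is measured against a different total. Take 100 units of Flag-CEBPα and 500 of HA-Hop2, with, for illustration, 20 units of a 1:1 complex surviving the washes. Complete anti-Flag capture recovers 20 of 500 Hop2 units, or 4%. Complete anti-HA capture recovers 20 of 100 CEBPα units, or 20%. Against the 10% inputs, those bands would be 0.4 and 2 times as intense. Differences in blotting antibody sensitivity cancel because each band is compared with its own input.

Might tagging and overexpression in COS1 cells create the association? That bears on whether the native proteins interact, but here association in these extracts is given, and both directions use the same extract. Its origin cannot change the ratio.

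With similar capture efficiencies and beads in excess, the fraction of Flag-CEBPα recovered by anti-HA should be roughly five times the fraction of HA-Hop2 recovered by anti-Flag.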